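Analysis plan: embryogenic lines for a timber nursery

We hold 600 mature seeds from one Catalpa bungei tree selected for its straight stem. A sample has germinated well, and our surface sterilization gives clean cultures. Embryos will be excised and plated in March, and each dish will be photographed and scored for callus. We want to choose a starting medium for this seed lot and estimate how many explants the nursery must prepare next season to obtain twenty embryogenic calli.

The primary outcome will be the proportion of explants forming green callus on cytokinin-dominant medium. Total callus would mislead us, because on the customary 2,4-D medium with little cytokinin, these embryos tend to make brown callus that dies on subculture. Green, compact callus can become embryogenic after two further media.

1. Prepare full-strength MS with 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel at pH 5.6–5.8. Add benzyladenine (BA) at 1.0, 1.5 or 2.0 mg/L, assigning three replicates of about 27 explants to each level.

2. Plate whole embryos in darkness at 25°C. When the cotyledons, hypocotyl and plumule emerge, culture them separately on the same medium. Subculture every three weeks.

3. At 20 days, calculate green, yellow and brown callus proportions for each replicate. A suitable medium should give green callus on roughly half the explants or slightly more. Break near ties by choosing less browning, which will probably favor 1.5 mg/L BA.

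4. Transfer green, compact callus to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Record the fraction forming yellow-green compact callus.

5. Move that tissue to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary MS is acceptable, but tissue left on DKW is unlikely to become embryogenic. Record the embryogenic fraction after 20 days.

6. Multiply the three stage fractions, then divide twenty by the product. A provisional yield of four per hundred implies about 500 explants, ignoring any division of callus.

The evidence for these media covers only one genotype, so our choice will remain provisional until callus from this seed lot produces embryos.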